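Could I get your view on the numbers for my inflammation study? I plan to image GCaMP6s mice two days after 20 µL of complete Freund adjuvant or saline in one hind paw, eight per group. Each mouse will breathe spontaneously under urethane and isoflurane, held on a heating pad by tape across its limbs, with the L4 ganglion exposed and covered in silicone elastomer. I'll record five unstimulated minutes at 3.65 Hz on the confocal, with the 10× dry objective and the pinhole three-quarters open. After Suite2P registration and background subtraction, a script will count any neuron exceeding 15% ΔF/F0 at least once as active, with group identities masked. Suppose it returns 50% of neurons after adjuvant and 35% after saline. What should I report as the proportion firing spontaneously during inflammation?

Let's start with the control. We expect only a few percent of uninjured sensory neurons, perhaps roughly a tenth, to fire unprompted. Some proprioceptors will respond to taped limbs, but 35% suggests false positives.

We have tape on the limbs but no clamp on the spine. Breathing at roughly 2 to 3 Hz could shift the ganglion by tens of micrometres, about a cell diameter. Elastomer and the wide pinhole help, but Suite2P cannot restore cells that move out of plane, so 15% changes are plausible. Sampling at 3.65 Hz also aliases breathing into slower fluctuations that can resemble calcium signals.

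Then we give each neuron 1,095 frames in which to cross threshold once. A false crossing rate of just 0.04% per independent frame would label 35% of silent cells active. Noise with a standard deviation around 4.5% would suffice. Nor can we subtract the groups, because inflammation may alter breathing and baseline brightness.

We shouldn't report either 50% or the 15-point excess as spontaneous firing. The true proportion is probably well below 50%, but these counts can't supply it. We should clamp the vertebrae either side of L4, require sustained events with GCaMP6s-like decay, reject those tracking motion or neighbouring cells, and measure the false-positive floor after silencing the ganglion with lidocaine.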